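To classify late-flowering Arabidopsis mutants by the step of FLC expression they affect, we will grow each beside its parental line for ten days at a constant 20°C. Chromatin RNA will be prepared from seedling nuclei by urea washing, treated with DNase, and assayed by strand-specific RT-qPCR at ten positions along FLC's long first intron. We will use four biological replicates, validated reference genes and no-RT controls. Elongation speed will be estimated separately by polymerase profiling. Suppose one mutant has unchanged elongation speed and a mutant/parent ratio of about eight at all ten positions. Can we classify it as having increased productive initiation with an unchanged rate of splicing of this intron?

We can write the signal at each position as the productive initiation rate multiplied by the time that sequence stays on chromatin. That time is the polymerase's remaining journey to the end of the intron, plus the wait for splicing and removal. Strand specificity excludes antisense COOLAIR, DNase and no-RT controls cover genomic DNA, and validated references make an eightfold normalisation error implausible.

With elongation unchanged, eightfold higher initiation raises every position eightfold. Slower splicing instead adds the same time everywhere, which counts proportionally more near the 3′ end, so the ratio should rise along the intron. A flat ratio therefore seems to favour initiation, provided we could actually see that rise.

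Let us put in some times. The intron is about 3.5 kb, so at a typical 1–2 kb per minute, transit takes roughly two to four minutes. We do not know the splicing wait, but several minutes or more is plausible. Taking three minutes for transit and ten for the wait, the parent's residence times run from thirteen minutes at the 5′ end to ten at the 3′ end. An eightfold longer wait with no change in initiation gives 83/13, or 6.4, rising to 8. That whole slope is a third of a qPCR cycle, comparable to ordinary replicate scatter. Fourfold higher initiation with a doubled wait gives 7.1 rising to 8, which is flatter still.

These times are illustrative, and much slower transit or faster splicing would make the slope detectable. But unchanged elongation speed does not establish that we are in that regime.

We therefore cannot make the classification from these ratios, because we risk calling a splicing defect an initiation defect. We should record eightfold more chromatin-bound intron RNA, and assign the step only after a short metabolic labelling time course has measured its synthesis and removal separately.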